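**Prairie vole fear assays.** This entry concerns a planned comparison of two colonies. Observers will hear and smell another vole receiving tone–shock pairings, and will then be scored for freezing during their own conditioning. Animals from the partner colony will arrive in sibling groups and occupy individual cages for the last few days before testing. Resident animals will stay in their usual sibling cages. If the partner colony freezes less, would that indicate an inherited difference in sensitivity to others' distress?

That result would not establish an inherited difference, because housing differs along with colony. About two days alone lowers freezing in young C57BL/6J mouse observers with previous isolations, mainly during their own conditioning. Treat this as a risk to check in voles.

1. Keep observers from both colonies with their cagemates before and between sessions, separating them only briefly. This removes the housing difference.
2. Include observers that witness tones only, because colonies can differ in ordinary conditioning too.
3. Score initial tone responses apart from trials after shocks begin. The former measure socially acquired fear more cleanly.
4. If you need to know what isolation does, randomize cages from one cohort to group or single housing. Give both arms clean cages 24 hours before habituation and run them together, so that only housing differs.
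5. In that check, let half of each arm witness shocks and half tones, and keep freezing below ceiling. A drop mainly in shock witnesses means a smaller observational boost, while equal drops mean a general effect.

Base the colony comparison on group-housed animals.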